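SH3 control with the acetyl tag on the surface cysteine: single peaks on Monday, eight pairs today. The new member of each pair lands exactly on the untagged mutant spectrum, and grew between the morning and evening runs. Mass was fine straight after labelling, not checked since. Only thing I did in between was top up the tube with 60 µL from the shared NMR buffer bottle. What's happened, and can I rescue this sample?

The tag is coming off, most likely because the shared buffer contains DTT, TCEP or mercaptoethanol. Assuming it's the usual disulfide-linked acetyl analogue of MTSL, 60 µL of 1 mM reductant would give roughly 100 µM in the tube, enough to strip much of it. The new peaks match folded, untagged protein, so you should be able to relabel.

1. Save a few microlitres for intact mass, run without reductant, to confirm the mixture.
2. Test the bottle with Ellman's reagent alongside fresh buffer. Prompt yellowing indicates reductant. If it's negative, suspect carryover from your original preparation, which needs the same rescue.
3. Treat the sample with 5 mM DTT for an hour at room temperature to clear the remaining tag and any disulfide dimer.
4. Desalt thoroughly into fresh, reductant-free buffer near pH 7.5. Immediately add a tenfold excess of tag and leave overnight at 4 °C.
5. Exchange into freshly made NMR buffer, using a 3 kDa cutoff for a domain this small, then check the mass and HSQC.

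Don't use today's spectra as your diamagnetic reference, because the split intensities will inflate the ratios. If the paramagnetic partner was topped up from the same bottle, relabel it alongside and finish both in the same batch of buffer.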